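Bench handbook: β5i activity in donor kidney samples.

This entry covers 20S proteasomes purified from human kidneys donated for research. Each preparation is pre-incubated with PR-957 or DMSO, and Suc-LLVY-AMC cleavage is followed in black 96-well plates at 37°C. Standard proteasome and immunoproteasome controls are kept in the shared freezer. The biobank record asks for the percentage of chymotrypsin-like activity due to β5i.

1. Add a verified β1–β2–β5i control. This subtype needs more PR-957, so a dose set on immunoproteasome can misassign its activity to β5.
2. Titrate controls and sample from 10 nM to 10 µM under matched conditions. Evidence for the shift is limited, so confirm it here.
3. Select the dose that fully blocks β1–β2–β5i while sparing standard proteasome, because overshooting inhibits β5.
4. Record 100 × (1 − treated rate/vehicle rate). If you lack that control, use the highest dose sparing standard proteasome and record a lower bound, since some β5i may survive.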